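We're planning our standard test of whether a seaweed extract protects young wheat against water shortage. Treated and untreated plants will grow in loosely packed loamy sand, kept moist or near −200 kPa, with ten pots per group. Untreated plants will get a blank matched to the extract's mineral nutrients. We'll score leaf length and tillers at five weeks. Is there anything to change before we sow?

The usual objection is that the extract merely acts as fertiliser, and your matched blank answers it.

I'd look instead at the challenge, which contains two hardships under one name. When a product relieves a compound stress, the improvement doesn't reveal which component it acted on, and the benefit may vanish where that component is missing.

Your dry pots will resist root growth more than your moist ones, and obstructed roots slow the shoot, probably by signalling. An extract that eased this response would pass as protection against water shortage. One that really improved water relations might look useless because the plants remained impeded.

Despite loose packing, loamy sand can harden from around 0.3 to 1 MPa at your setting. Both traits you score decline at 0.75 MPa with abundant water. A moderate drought test may therefore mainly compare tolerance of impedance, among cultivars and possibly among your treatments too.

Before sowing, calibrate resistance against water content with a 2 mm, 30° cone penetrometer. Then add extract and blank groups in sand columns standing in nutrient solution, with the water table 30 cm down. Put 17 kg on a 14 cm disc on half, and foam dummies on the rest. A similar proportional rescue under load would suggest relief of impedance. If you can't add the columns, limit any claim to better growth under moderate soil drying.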